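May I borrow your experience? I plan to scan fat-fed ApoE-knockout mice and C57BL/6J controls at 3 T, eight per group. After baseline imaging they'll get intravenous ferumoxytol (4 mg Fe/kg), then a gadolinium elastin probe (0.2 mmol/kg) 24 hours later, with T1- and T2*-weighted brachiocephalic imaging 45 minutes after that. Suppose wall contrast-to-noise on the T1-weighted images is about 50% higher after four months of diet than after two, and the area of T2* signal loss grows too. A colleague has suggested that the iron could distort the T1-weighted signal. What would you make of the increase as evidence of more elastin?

If this result were to mislead you, the likeliest route would be iron brightening the older plaques. Your baseline precedes both agents, and your control mice have no plaque to collect particles, so both could look fine while you credited an iron signal to gadolinium.

For that to explain a 50% rise, though, iron would have to supply about a third of the four-month contrast, over and above whatever it supplied at two months. Ferumoxytol does shorten T1 strongly while dispersed in blood, but its half-life in mice is a few hours at most, so little of this modest dose should be circulating a day later. What remains in plaque is largely clustered inside macrophages, where restricted water access weakens its T1 effect while the T2* effect persists. Brightening on the required scale is unlikely beside 0.2 mmol/kg of a wall-binding gadolinium probe.

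The opposite distortion is T2* loss darkening the T1-weighted image. That should be small at a short echo time, and because the older plaques show more signal loss, it would tend to shrink your increase.

I would take the rise as good evidence of more elastin in the wall, with the growing T2* area separately indicating more macrophage iron uptake. It does not mean exactly 50% more elastin, or a higher concentration, since a thicker wall also fills more of each voxel. A T1-weighted scan just before gadolinium would answer your colleague directly, and I would expect it to look much like baseline.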